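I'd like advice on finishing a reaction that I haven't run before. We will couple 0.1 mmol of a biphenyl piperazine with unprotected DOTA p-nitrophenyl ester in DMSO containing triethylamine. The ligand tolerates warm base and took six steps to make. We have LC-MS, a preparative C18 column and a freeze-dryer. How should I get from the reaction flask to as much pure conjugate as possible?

Start from the fact that your product will still have several reactive groups, and will sit for days with an activated reagent. In such mixtures, using up the substrate doesn't guarantee a single product. Wherever the additional changes can be undone, separating first throws away material that could have been recovered.

For this coupling, the known extras are one to three p-nitrophenyl groups on the DOTA. Nobody has established how they arise, and their abundance may vary between reagent batches. Going straight to the column would cost you whatever fraction of your six-step ligand carries them.

Allow about 48 hours for the amine to disappear, then look for masses of amine + 386.18 + 121.02n, with n from 0 to 3. If only n = 0 appears, purify. Otherwise, first give the untouched mixture 3 hours of stirring at 70 °C, which removes the extra groups and leaves the conjugate you want. Confirm this by LC-MS, cool, remove the solvent and run the C18 column in water/acetonitrile with 0.1% TFA. Freeze-dry the adduct-free fractions that are at least 95% pure.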